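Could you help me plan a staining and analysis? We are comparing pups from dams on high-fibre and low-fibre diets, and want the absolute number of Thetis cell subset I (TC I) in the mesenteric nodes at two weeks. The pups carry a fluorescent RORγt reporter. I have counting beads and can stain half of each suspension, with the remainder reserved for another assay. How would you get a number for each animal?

The standard route is to gate RORγt+ MHCII+ CXCR6− cells and then split them into subsets, but that would lose nearly half your TC I. They have the weakest RORγt expression in the family, and many give no reporter signal. RORγt-Cre fate mapping leaves most of those cells unlabelled, and an antibody is unlikely to help with so little protein. The essential change is to count without any RORγt requirement.

1. Add a known number of beads to each stained sample, and begin the analysis with live, single CD45+ cells.
2. Remove anything positive for TCRβ, TCRγδ, CD19, B220, NK1.1, CD88 or Ly6C, along with Siglec-F-high cells.
3. Take the CXCR6− fraction, which eliminates lymphoid tissue inducer cells.
4. Select MHCII-high cells across all reporter intensities. Back-gate reporter-positive TC I to guide the cutoff.
5. Select NCAM1+ cells against a fluorescence-minus-one control, leaving conventional dendritic cells behind. Everything here counts as TC I.
6. Calculate total TC I as gated events × (beads added ÷ beads acquired) ÷ fraction stained. Your fraction is 0.5.

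Next, view the reporter inside that last gate, using a pup without the reporter to define negative. Expect around 50–60% to be positive. If almost all are, look for a RORγt gate left higher in the hierarchy.

For each pup, give the total plus the positive and negative fractions. Please do not just double the positive count, since diet could shift RORγt expression while cell numbers stay constant.

AIRE staining would support the identity of the negative cells, although TC III also express it. Sorting and sequencing is more convincing. The expected split rests on one reporter, age and site, so validate the gate if you add older pups or other organs, or if either diet causes inflammation. You can keep RORγt gating for TC II–IV, and for a literature comparison labelled "RORγt+ TC I".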